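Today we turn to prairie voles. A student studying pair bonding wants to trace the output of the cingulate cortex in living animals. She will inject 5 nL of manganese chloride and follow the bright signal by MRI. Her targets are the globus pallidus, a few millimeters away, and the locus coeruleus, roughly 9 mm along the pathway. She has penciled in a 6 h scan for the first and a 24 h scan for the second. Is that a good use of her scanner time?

Look at the dose: five nanoliters, given once. In mice, such a deposit is nearly gone within a day. Manganese moves at roughly 5 mm/h, so dividing 9 mm by that speed gives under two hours. Both her scans come well after arrival, when brightness depends on supply minus clearance.

So I would expect the reverse of her schedule. The locus coeruleus, as a direct target, should brighten by 6 h and fade as the source empties. The nearer pallidus should keep gaining, possibly because the heavily loaded striatum passes manganese on.

She should image both regions before injection and at 30 min, 6 h and 24 h. After aligning and normalizing the images, she calculates enhancement from mean intensity S as 100 × (S(t)/S(30 min) − 1), then compares 6 h with 24 h within animals. She must also confirm that the injection site faded and inspect the fourth ventricle for spillover.

These expectations rest on limited mouse data, so she should try a pilot series in voles first.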